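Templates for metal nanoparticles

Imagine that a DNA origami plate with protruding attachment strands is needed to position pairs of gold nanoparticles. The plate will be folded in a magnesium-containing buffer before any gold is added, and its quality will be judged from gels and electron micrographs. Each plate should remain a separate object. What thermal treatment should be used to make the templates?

The customary treatment is days of gradual cooling, which can multiply aggregates while barely increasing monomer. This is documented for a few origami designs and needs checking for plates with attachment strands. Locate the folding interval from steep rises in 350 nm scattering, cooling from 67 °C at one degree per half hour. Then denature a new sample, cross only that interval at 30–60 minutes per degree, and chill immediately to 4 °C. Compare both treatments by gel, confirm shape by microscopy, and choose the shorter one if it supplies comparable monomer with fewer aggregates.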